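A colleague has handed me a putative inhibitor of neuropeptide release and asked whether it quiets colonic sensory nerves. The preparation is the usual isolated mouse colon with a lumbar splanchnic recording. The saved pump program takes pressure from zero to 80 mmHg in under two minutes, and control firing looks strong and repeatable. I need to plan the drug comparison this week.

The telling detail is that the stimulus ends within two minutes, although the drug targets release. Such a ramp is noxious, yet substance P makes no measurable contribution to the firing. I could dismiss a working compound.

I want a long climb to high pressure, where roughly a third of the response depends on the peptide. With atropine and nifedipine present (10 µM each), I will fill at 1 mL/h to 40 mmHg twice and confirm stability. Then I will introduce drug or vehicle, in different colons, and fill once to 120 mmHg over about 10 minutes. I will scale firing above rest to the second mild fill's peak increase, then compare curve areas and compliance.

A third group gets 10 µM aprepitant. Unless that lowers firing, failure of my compound means nothing. I will also run quick ramps separately, since suppression there would suggest an effect on excitability or transduction.

I should remember that the evidence is narrow, covers only substance P and does not prove that duration matters more than pressure.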